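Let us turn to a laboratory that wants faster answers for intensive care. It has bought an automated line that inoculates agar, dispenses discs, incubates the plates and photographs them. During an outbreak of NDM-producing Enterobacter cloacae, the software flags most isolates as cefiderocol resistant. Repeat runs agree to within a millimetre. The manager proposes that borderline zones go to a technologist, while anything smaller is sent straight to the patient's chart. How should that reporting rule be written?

What catches a clinical microbiologist's eye is the pairing of cefiderocol with a metallo-β-lactamase in Enterobacterales. With that pairing, even zones below the area of technical uncertainty can belong to susceptible isolates. MICs sit near the breakpoint, and disc brand and agar iron probably shift the zone. The robot still uses discs and agar, so it can reproduce a wrong answer very precisely, and patients could lose a useful drug.

Write the rule to release only susceptible zones outside the uncertain band. Everything else stays pending and goes to microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Inoculate at 5 × 10⁵ CFU/mL, incubate in air at 35 ± 1°C for 18 ± 2 hours, and report susceptible at 2 mg/L or less, checking your current table.

The evidence is limited and mostly concerns Klebsiella, so test your own isolates both ways. Before trusting small zones alone, require at least 90% categorical agreement, with no more than 3% of MIC-susceptible isolates falsely called resistant. Meanwhile, if most discs need confirming, start with broth.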